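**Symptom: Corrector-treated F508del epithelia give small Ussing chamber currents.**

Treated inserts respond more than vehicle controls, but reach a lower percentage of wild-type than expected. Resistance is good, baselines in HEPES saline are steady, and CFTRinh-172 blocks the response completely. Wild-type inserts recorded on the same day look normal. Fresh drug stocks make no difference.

**Check first:** See whether the recording solution contains phosphate. Leaving it out can cost more than half of lumacaftor-rescued current, and also lowers rescue by triple therapy. Wild-type is spared, so normal controls cannot clear the buffer and normalization cannot repair the result. Phosphate in the culture medium does not help.

**Confirm:** Add pH-matched phosphate to the apical bath, to about 3.6 mM. Watch for a rise within minutes and apply CFTRinh-172 after about ten. Compare the inhibited current with that of a matched insert given no phosphate, because phosphate transport can generate its own current.

**Fix:**

1. Make both baths with 1.24 mM K₂HPO₄ plus 2.4 mM KH₂PO₄, removing 4.9 mM KCl.
2. Store calcium stock separately, set pH 7.4 at 37°C after mixing, and discard cloudy solution.
3. Retain apical sodium, which the effect requires. Use sodium gluconate for gradients and amiloride for airway sodium channels.
4. Repeat corrected, vehicle and wild-type recordings in these solutions. Do not multiply old values by a fixed factor.

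**Limits:** Evidence is sparse, and other mutations are untested.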